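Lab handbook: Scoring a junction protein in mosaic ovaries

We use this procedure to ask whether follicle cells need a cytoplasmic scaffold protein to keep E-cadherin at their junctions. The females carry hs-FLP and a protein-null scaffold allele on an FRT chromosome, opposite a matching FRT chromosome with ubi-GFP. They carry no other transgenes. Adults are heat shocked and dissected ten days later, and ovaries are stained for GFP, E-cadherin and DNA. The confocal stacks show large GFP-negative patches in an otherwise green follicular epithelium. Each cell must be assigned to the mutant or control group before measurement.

Assign the cells directly from GFP.

1. Confirm how the gene is removed, because this determines what the marker tells you. With Gal4-driven RNAi, activity too weak to show GFP can still make enough hairpin to deplete a protein. For example, c587 knockdown can reach GFP-negative cap cells as well as escort and early follicle cells, even in flies reared at 18°C and shifted to 29°C as adults. Such experiments need a separate map made by staining for the target. These females have neither Gal4 nor a hairpin. The recombination event that removes GFP also makes the cell homozygous mutant, so that extra mapping is unnecessary.

2. Outline GFP-negative follicle cell patches as mutant. Use the DNA channel to confirm that each patch contains intact cells, since a tear also looks dark. Hide the E-cadherin channel while drawing so that it cannot influence your outlines.

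3. Choose GFP-positive cells in the same egg chamber as controls. They retain at least one functional allele and share the clone's stage and staining conditions.

4. Measure junctions between two mutant cells and between two control cells at the same apical level. Keep junctions on the clone border separate, because both genotypes contribute to them.

5. Subtract background from both means, then divide the mutant value by the control value. Pairing within a chamber reduces the effect of uneven staining between samples.

6. Summarize the ratios for each female, since chambers from one animal are not independent replicates. Report the result as the effect of scaffold loss on junctional E-cadherin, with the GFP border as the clone boundary.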